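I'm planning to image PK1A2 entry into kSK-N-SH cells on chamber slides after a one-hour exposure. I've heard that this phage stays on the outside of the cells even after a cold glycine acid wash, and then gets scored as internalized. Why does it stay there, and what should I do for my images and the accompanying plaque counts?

The telling detail is the receptor: PK1A2 stays because it binds surface polysialic acid. That alone doesn't explain why acid fails, but fail it does, and it alters morphology too. Excess soluble polysialic acid competes for the binding. Wash twice in medium, incubate three times for five minutes at 37 °C in medium containing 1 mg/mL polysialic acid, and wash five times in PBS. This clears all visible surface phage. Warmth, medium and extra washing may contribute, so keep every step, and for plaque counts subtract matched, unlysed titers from lysed ones.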